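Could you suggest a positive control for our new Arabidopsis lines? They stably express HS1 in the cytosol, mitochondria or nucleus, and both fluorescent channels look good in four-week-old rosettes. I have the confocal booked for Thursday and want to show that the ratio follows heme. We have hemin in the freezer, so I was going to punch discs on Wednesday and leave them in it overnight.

Build Wednesday's plate around 5-aminolevulinic acid (ALA) and gabaculine. Hemin without surfactant may do nothing detectable even to your cytosolic line, most likely because it enters discs poorly, and you could end up discarding good plants.

Punch leaves of the same age. Float one set on 0, 0.5, 1 and 2 mM ALA in 20 mM Tris, pH 7.4, and keep it dark for 24 hours. The cells turn this precursor into heme. Give another set 0, 125, 250 and 500 µM gabaculine for 24 hours to inhibit synthesis.

On Thursday, divide summed EGFP by summed mKATE2 in each region and compare each line with its own mock. Look for a fall with ALA, a rise with gabaculine and a baseline unrelated to expression level. Base your verdict on the cytosolic and mitochondrial lines. A plastid line would also serve, but nuclear ratios hardly move.

The hemin evidence is thin, comes from Nicotiana benthamiana and is not consistent across labs. Use spare wells to test hemin against its vehicle in your Arabidopsis.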